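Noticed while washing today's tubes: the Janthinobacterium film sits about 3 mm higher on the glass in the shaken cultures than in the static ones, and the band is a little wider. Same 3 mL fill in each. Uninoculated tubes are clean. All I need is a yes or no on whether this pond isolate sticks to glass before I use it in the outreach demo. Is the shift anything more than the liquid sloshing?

Yes, it sticks to glass, and the shift is almost certainly just sloshing. Shaking carries the liquid farther up the wall and wets a broader strip, so a film that grows where air meets liquid ends up higher and wider. A few millimetres is what you would expect. A band that remains in both shaken and static cultures, with clean uninoculated tubes, is enough to go ahead.

For the demo, I'd use static tubes because they give a neat ring and need no shaker. Keep the same medium, 3 mL fill and incubation time that just worked, with the caps loose. Room temperature up to about 25 °C suits most Janthinobacterium, and two or three days is usually plenty. Set up a few spares and an uninoculated tube for comparison. If the shaken bands are easier to see from a distance, those will do equally well.

Pour the culture into disinfectant and rinse the tubes gently two or three times with water, running it down the wall above the ring. If your isolate makes the purple pigment violacein, the film may show up nicely without any stain. If it is pale, add 4 mL of 0.1% crystal violet for 10 to 15 minutes, rinse until the water runs clear, and dry the tubes upside down. The extra millilitre matters because the stain has to cover a ring that sits at or above the original liquid line. Treat the blank tube the same way.

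Since this is an environmental isolate, do the rinsing and staining in the lab and take sealed tubes to the event, with the outsides wiped down. Keep alcohol away from the inside, as it dissolves both violacein and crystal violet. Dried, stained rings keep well in the dark, so you can prepare them several days ahead and show them against a white card.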